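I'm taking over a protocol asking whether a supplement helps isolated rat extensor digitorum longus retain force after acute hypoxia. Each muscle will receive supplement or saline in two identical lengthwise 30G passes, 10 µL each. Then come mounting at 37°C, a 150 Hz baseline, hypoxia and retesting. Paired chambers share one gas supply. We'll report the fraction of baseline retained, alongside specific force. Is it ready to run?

Unequal hypoxia is the obvious worry, but both chambers draw on the same gas. What catches my eye is that we pierce the tissue just before testing it. Small wounds can put long force-bearing strands wholly out of action, which probably explains why two dry passes take about 30% off this muscle's high-frequency force.

For that loss to masquerade as hypoxic injury, it would have to fall between my baseline and my retest. To masquerade as a supplement effect, it would have to differ between groups. Here the baseline comes after injection, and both groups get the same passes. Punctured muscles also retain about the same fraction after acute hypoxia as intact ones, despite starting lower.

The planned comparison therefore answers the question. I'll run the protocol as written, and compare retained fractions between supplement and saline.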